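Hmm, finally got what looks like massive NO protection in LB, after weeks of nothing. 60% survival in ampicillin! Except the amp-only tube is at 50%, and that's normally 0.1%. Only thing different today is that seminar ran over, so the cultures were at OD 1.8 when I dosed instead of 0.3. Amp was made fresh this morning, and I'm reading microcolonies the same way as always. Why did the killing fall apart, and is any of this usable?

The killing almost certainly fell apart because of the OD. At 1.8 in LB, cells are slowing toward stationary phase, and ampicillin needs active wall growth to kill them. You also had about six times as many cells, in a culture short of oxygen, which changes the NO exposure too.

Unfortunately, this isn't evidence of NO protection. The comparison is 60% against 50%, or 1.2-fold, which is within counting noise. With half the controls surviving, the biggest effect you could have seen was twofold, so it doesn't rule protection out either. Keep it as an observation about growth phase, but don't pool it with your other runs.

Next time, take one culture and test these conditions, each with and without donor and with its own time-zero count:

- Dose at OD 0.3 as usual. A return to about 0.1% shows that the assay is behaving.
- Dose again at OD 1.8, which should reproduce today's survival.
- Dilute the dense culture to 0.05 in warm LB and regrow it to 0.3 before dosing. Killing should largely return, though carried-over persisters may leave a higher tail.

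Freeze some of today's amp and use it for that test. If it fails at 0.3 too, suspect a weighing or dilution error and remake it. If a new stock also fails, streak the culture for purity and check its MIC.

As for the weeks of nothing, LB itself may be responsible. NO can protect E. coli poorly in rich broth, probably because the cells keep enough proton motive force for β-lactam killing to continue. Grow and treat cells in minimal salts with 0.4% glucose alongside LB at the same doses, confirming that amp alone kills well in both. Include a nonlethal dose of the uncoupler CCCP, about 50 µM, as a positive control for protection.

Also check whether donor alone actually stalls growth at OD 0.3, and for how long. Aerobic E. coli clears NO quickly through Hmp, so a short pause can be over well before you sample. If only CCCP protects, try sampling at 30 and 60 minutes, redosing, or using a longer-lived donor. An hmp mutant makes a useful sensitized control if the wild type still shows nothing.

On seminar days, start a second flask at a tenfold greater dilution. That buys you a little over an hour in LB.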